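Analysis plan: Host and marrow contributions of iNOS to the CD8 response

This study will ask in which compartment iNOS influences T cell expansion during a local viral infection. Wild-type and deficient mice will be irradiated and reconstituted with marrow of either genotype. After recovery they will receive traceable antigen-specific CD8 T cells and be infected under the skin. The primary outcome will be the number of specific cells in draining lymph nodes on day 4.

Interpret a chimera's specific count as expansion only after checking its node swelling against its own uninfected controls and comparing its direction of effect with that in intact knockouts.

A direct comparison of counts is inadequate because nodes gain cells through recruitment as well as division. Irradiated iNOS-deficient mice given wild-type marrow fail to trap lymphocytes and have far fewer specific cells on day 4 than all-wild-type chimeras. Intact knockouts go the other way, to about twice the wild-type number, with apparently normal swelling.

Groups. Every chimera type will include infected and uninfected animals. Hosts being compared will be irradiated together and receive the same marrow. Unirradiated mice of both genotypes will run in parallel.

Sampling. Six nodes draining six injection sites will be pooled per animal, with the same nodes taken from uninfected animals. Total and specific cells will both be recorded.

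First analysis. Swelling will be calculated for each type as mean total cells in infected animals divided by mean total cells in uninfected animals. The main contrast will be between deficient and wild-type hosts given wild-type marrow. There is no established numerical cutoff, so both ratios will be presented with their uncertainty. A clearly smaller rise in deficient hosts will rule out reading their specific counts simply as expansion.

Second analysis. Each chimera's specific count will be divided by that of all-wild-type chimeras, and the intact knockout count by that of intact wild type. We will ask whether these ratios lie on the same side of one. This applies regardless of swelling, because wild-type hosts with deficient marrow trap lymphocytes and nevertheless have strongly reduced specific responses.

Reporting. Where swelling fails, the contribution of host cells, stroma included, will be reported as unresolved. Cell-specific deletion without irradiation will be the first follow-up attempted if a cell type must be identified. We will reserve the word "expansion" for groups that swell comparably and agree with the intact phenotype.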